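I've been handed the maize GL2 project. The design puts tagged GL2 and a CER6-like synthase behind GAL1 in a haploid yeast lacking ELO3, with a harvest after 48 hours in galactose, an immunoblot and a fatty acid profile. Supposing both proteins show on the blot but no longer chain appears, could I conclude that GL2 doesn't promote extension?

I'd be inferring inability from silence in a single environment. Proteins rely on the cell around them, so they can be present without displaying everything they can do.

My bands would establish presence and no more. Maize pairs capable of extension can fail to show it in these deletion haploids even when expressed, whether because of the deletion, ploidy or something else. Galactose induction can hide it too. I could be dismissing GL2 on a false negative.

Changing strain alone wouldn't be enough, since the regime also governs the apparent function. In diploids, maize pairs merely increase existing products under GAL1, yet make 30:0 with constitutive GPD expression, glucose and 72 hours. With no explanation available, I'll use that entire combination in a wild-type diploid at 30°C, against empty-vector and both single-gene controls. I'll then repeat it in another diploid before writing down even a tentative limit.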